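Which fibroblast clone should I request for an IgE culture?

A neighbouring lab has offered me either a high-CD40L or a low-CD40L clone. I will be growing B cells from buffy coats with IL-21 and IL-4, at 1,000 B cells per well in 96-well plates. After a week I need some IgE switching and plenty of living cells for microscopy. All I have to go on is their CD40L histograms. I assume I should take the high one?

Take the low clone and seed it generously, at around 4,000 feeders per well. In IL-21 cultures, the IL-4 needed for IgE can also depress survival and expansion, particularly when each feeder displays abundant CD40L. Numerous weak feeders should therefore leave you more living cells after a week.

Add IL-4 once, at plating, and work up from 0.1 ng/mL until switching is adequate, since even 1 ng/mL can cost cells. Few clones have been characterised this way, so borrow both if possible and compare live counts.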